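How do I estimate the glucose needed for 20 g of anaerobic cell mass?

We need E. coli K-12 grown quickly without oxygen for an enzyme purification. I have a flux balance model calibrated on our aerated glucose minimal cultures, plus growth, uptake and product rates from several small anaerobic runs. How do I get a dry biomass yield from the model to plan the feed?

Most people would shut off oxygen and read the yield, but that can underestimate it by a third to a half, inflating your feed. Aerobically fitted ATP maintenance totals about 70 mmol/gDW/h in fast growth. Anaerobically it is about 20 and nearly independent of growth rate.

Replace it first. For each run, close oxygen, fix growth and succinate secretion, and adjust total maintenance until minimum glucose uptake matches yours. Regress those totals on growth rate, using the slope as growth-associated maintenance and the intercept as non-growth-associated maintenance. Then compute your yield. Reports are mixed, so verify against acetate, ethanol and formate rates you haven't fitted.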